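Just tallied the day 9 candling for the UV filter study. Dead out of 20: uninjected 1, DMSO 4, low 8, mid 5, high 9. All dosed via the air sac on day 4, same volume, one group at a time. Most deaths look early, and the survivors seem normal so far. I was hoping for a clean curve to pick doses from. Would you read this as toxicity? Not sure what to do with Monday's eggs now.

I wouldn't call it toxicity yet, or pick doses from it. Treated mortality is 37% overall against 20% with DMSO, which is suggestive but within chance at these numbers, and 8, 5 and 9 out of 20 are indistinguishable. There are three things to consider besides noise.

1. The vehicle and procedure probably contribute, given four deaths against one uninjected. Dosing one group at a time also ties treatment to time on the bench, injection technique and shelf position. Even a few minutes standing blunt end up after dosing may add deaths, probably because the embryo floats directly beneath the DMSO. The size of that effect is uncertain, but uneven waits could mimic toxicity. Check whether the low and high groups stood upright longest or shared a tray.

2. Some embryos may have died before dosing, unless you candled on day 4. Open and stage the dead now. Exclude those that clearly stopped before injection, while deaths around days 4 to 6 fit either procedure or compound.

3. The compound may be toxic with exposure plateauing, since many UV filters precipitate on meeting water. Inspect the stocks, look for deposits on the air cell membrane, and add a drop of each solution to saline as a rough check. If it comes out heavily, lower the range or try corn oil.

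I would use Monday's eggs for a tighter range finder. Candle first, randomise live embryos, and take out batches of about ten containing every group. Inject, seal and lay each egg on its side before starting the next. Return each batch within 10 minutes and incubate horizontally, mixing shelf positions. Use fresh solutions and the smallest DMSO volume that dissolves the top dose, ideally 5 to 10 µl. Keep the present high dose, space the others about tenfold apart, and enlarge the vehicle group to 30 if you can. Candle the next day and every two days after that.

If vehicle losses fall to around 10% and the high dose stays near 45%, toxicity becomes convincing. If all injected groups remain similarly poor, fix the vehicle and technique before testing further. Meanwhile, take the current survivors to your planned endpoint, because body weight, liver weight and malformations may show a dose response that mortality doesn't.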